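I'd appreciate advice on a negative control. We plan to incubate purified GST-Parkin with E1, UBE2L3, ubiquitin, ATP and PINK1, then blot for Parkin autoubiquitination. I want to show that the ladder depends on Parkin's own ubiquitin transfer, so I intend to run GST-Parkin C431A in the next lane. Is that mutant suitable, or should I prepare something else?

It is suitable. GST-C431A misleads people in cell experiments that ask whether mitochondrial recruitment needs catalysis. There, GST or Ash lets the dead protein accumulate through phospho-ubiquitin binding, and HA or EGFP is needed to see its defect.

Your readout is ubiquitin transfer in a tube. Parkin passes ubiquitin through cysteine 431, and no tag replaces that residue. The mutant stays catalytically dead with GST attached, so it controls for exactly what you intend.

Set up the wild-type and mutant reactions from one master mix, with equal amounts of Parkin. Include a reaction without ATP to show what the unmodified protein looks like. Incubate them together, stop them at the same time in reducing sample buffer, and run them on one gel. Probe for Parkin or GST, and confirm that the inputs match.

If the ladder appears with wild type and ATP but is absent with C431A, attribute it to Parkin's own transfer activity. Use the two GST proteins as planned.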